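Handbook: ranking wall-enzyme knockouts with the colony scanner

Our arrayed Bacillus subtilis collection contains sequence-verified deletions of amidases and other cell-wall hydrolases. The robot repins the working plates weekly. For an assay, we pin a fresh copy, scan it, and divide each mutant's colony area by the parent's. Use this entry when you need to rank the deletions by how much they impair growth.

A separation mutant can become much healthier within about five passages without acquiring any detectable suppressor. Every repinning is a passage, so scanning only the working array could rank a severe deletion as harmless.

1. Retrieve several independent isolates frozen at construction, or rebuild and freeze them. Keep tiny and tacky colonies, since discarding them favors mild phenotypes.
2. Scan their first plates and note texture and cell shape, because further growth allows further adaptation.
3. Repin mutants and parent at least five times, matching the array's history if longer. Freeze intermediates so that you can locate any change.
4. Assay early and late stocks together with minimal regrowth, so that plate batch cannot explain a difference.
5. Inspect gently prepared wet mounts, including clumps, because colony area cannot reveal loss of the longest chains.
6. Where defects fade, rank by the earliest values and list both states with passage counts. Where they match, the working array is acceptable for that trait.

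The supporting evidence is qualitative and from another species, so assume no safe number of repinnings.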